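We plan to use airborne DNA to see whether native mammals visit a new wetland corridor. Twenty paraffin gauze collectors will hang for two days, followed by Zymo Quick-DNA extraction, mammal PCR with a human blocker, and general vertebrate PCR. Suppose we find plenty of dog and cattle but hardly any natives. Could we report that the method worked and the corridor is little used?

Most people would worry about human DNA swamping the mammal reads, but your blocker addresses that. My concern is the coating that accompanies your catch into the lab. A substance that holds material well may also obstruct its analysis, and scarce targets then tend to vanish before plentiful ones.

Paraffin probably does this during extraction or PCR, though the mechanism is untested. Weak workflows can detect domestic animals perfectly well while missing wildlife, so your dogs and cattle would offer false reassurance. You might write off a functioning corridor.

Give up the stickiness and use dry sterile cotton gauze with DNeasy Blood & Tissue. On limited evidence, which doesn't separate material from size and mount, expect about twice the taxa. Cotton with your present kit gains little, and adhesive plate seals bring persistent off-target bands. Hang 7.5 cm squares, lyse them whole for an hour without beads, and tally wild taxa separately. Even then, report missing natives only as not detected.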